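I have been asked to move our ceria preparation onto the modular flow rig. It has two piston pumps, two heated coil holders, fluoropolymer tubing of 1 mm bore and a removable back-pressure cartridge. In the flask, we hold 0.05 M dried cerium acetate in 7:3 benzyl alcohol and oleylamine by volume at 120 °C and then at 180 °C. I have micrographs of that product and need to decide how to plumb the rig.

First I will take the cartridge out and give the second pump to water, which I intend to let boil. The precursor would block a hot coil if it travelled alone. Steam appears to shove the organic droplets along while they stay liquid and react, so holding pressure could cancel the very thing that protects the coil. That explanation is inferred, and pressurized running is uncharacterized.

The feeds will meet in a cold tee, with precursor at 2 mL/min and water at 1.5 mL/min. I should confirm that these pumps meter properly without the cartridge. Then come 3 m at 120 °C, 3 m at 180 °C and 3 m of cooling. I will clamp the open end into a vented bottle behind the hood shield and wash the yellow solid with ethanol and cyclohexane.

Coil volume divided by flow will be meaningless once vapour forms, so I need a tracer for timing. Weighing successive fractions will show whether delivery is steady. Against my micrographs, I expect uniform crystals of similar shape and roughly double the diameter.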